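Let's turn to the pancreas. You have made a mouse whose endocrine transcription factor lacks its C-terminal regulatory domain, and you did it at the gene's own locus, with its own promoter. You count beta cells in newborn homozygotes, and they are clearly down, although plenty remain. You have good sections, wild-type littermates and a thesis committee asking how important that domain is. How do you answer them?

Ask how much protein those cells contain. A deletion like this can double or triple it, and lots of feeble protein can do a passable job. Your obvious defect could be hiding a bigger one. So cross in a null on day one. Measure protein in matched cells with an antibody that sees both forms, subtract the null background, and divide by the similarly corrected wild-type signal. Is the homozygote or the deletion-over-null closer to one? That mouse gives your main comparison. We know this from just one factor, so check yours.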